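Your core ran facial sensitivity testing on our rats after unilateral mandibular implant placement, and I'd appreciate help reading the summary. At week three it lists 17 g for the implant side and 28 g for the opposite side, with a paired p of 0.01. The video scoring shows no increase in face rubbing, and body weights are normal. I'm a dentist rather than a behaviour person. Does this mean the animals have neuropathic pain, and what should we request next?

Not on its own. Rats withdrew at about 40% less force on the implant side, and the p value says the difference is unlikely to be chance, without showing which side changed. After a one-sided nerve injury, the opposite side's threshold can rise, making an unchanged side look hypersensitive. Whether implants do this is uncertain, but baselines near 17 g would suggest it, while baselines near 28 g would indicate a real drop. A drop fits neuropathic pain but also fits lingering surgical inflammation, peri-implant infection or a loose implant. Normal rubbing and weights argue against severe ongoing pain, although both can be normal after nerve injury.

I would request the following, in this order:

- Ask for individual animal values, with each side compared against its preoperative baseline and any shams. These show whether the implant side fell or the opposite side rose, and whether surgery alone explains it.
- Confirm where the filaments were applied, whether the tester was blinded, and whether any fasting or food rewards stayed constant. The lower lip and chin are the relevant territory for the inferior alveolar nerve.
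- Repeat testing at weeks five and eight, since surgical soreness should fade while neuropathic sensitivity tends to persist.
- Examine the sites and obtain micro-CT to look for canal encroachment or peri-implant bone loss.
- If the implant side did fall, compare an NSAID such as meloxicam with gabapentin and vehicle. Relief with gabapentin alone supports a neuropathic component, provided the rats aren't sedated.

Before any animals are euthanised, arrange to collect the trigeminal ganglia for ATF3 staining, a marker of nerve injury. For now, report the finding as "a side difference in withdrawal threshold."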